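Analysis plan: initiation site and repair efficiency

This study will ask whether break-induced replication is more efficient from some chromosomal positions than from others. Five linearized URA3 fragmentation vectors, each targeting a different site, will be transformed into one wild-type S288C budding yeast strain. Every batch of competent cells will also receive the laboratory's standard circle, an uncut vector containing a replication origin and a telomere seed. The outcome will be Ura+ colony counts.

Choice of denominator. We will use the standard circle. A seed-bearing control becomes a problem when the host genotype puts it at a disadvantage. In pif1-m2 cells it can give no transformants despite requiring no repair, and comparisons involving that allele call for seed-free pRS416 in every strain. Our study has a single, wild-type host, in which the circle is a usable control. All five sites share its count, so it cannot favor one site over another.

Procedure and calculation. Each competent preparation will be divided among six parallel transformations, receiving 100 ng of one linearized vector or of the circle. After correction for the fraction plated, efficiency at a site will equal its vector transformants divided by that preparation's circle transformants. We will repeat this with independent preparations and compare sites within each one.

Reporting. We will state the control plasmid alongside the efficiencies. Substituting pRS416 would rescale the values without changing the ranking and would prevent direct comparison with results based on the standard circle. The usual normalization will therefore be applied to all five sites.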